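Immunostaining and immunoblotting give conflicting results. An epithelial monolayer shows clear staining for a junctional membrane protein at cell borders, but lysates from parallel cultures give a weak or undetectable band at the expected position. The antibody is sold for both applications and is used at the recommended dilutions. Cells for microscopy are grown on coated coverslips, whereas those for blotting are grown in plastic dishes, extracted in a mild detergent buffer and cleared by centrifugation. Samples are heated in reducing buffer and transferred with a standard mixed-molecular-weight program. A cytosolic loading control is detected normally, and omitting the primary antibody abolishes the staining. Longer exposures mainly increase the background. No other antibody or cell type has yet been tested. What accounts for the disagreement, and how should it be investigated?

Most likely the protein is being discarded in the pellet, because junctional complexes often resist mild detergents. A cytosolic loading control would not reveal that loss.

1. Test extraction first. Blot equivalent proportions of supernatant and SDS-solubilised pellet beside cells lysed directly in 2% SDS with protease inhibitors and sonicated. Scrape rather than trypsinise. A band in the pellet and whole lysate settles it, and SDS lysis is the fix.
2. On the same gel, compare boiling with 37 °C for 30 minutes or 70 °C for 10 minutes, since multipass membrane proteins can aggregate when boiled. Probe the uncut membrane and look for signal all the way up to the wells. Although many claudins run as monomers, an endogenous one can run at several times its predicted mass, probably as an SDS-stable oligomer, even when a transfected control runs as expected.
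3. Match the cultures. Coating and time after confluence affect junctional expression, so stain and lyse cells grown identically.
4. Check transfer by staining the membrane and residual gel. Use 0.2 µm PVDF and a shorter transfer for a small protein such as a claudin monomer, or longer wet transfer with less methanol for a large one.
5. If the band is still missing, suspect the antibody. It may need a folded epitope, so try unreduced sample and a known positive lysate. The staining could also be off-target, as omitting the primary only tests the secondary.

Confirm identity with a second antibody against a different epitope or, best of all, by showing that knockdown or knockout removes both signals. Accept a band of unexpected size only if it falls with depletion.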